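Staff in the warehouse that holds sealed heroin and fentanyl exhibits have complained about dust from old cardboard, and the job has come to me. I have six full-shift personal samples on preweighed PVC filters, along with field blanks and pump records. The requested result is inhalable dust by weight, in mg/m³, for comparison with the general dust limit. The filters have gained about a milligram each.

Do I need a different filter? Untreated media become a problem when nanogram amounts of heroin or fentanyl are being measured, because those drugs are lost, probably by degradation, as air passes through. That work calls for silanized glass fibre. My measurement is the weight of bulk dust, however, and trace drug breakdown could not noticeably change a milligram. PVC is fine. I will condition and reweigh the filters, subtract the mean blank change, and divide each net gain in milligrams by the cubic metres sampled.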